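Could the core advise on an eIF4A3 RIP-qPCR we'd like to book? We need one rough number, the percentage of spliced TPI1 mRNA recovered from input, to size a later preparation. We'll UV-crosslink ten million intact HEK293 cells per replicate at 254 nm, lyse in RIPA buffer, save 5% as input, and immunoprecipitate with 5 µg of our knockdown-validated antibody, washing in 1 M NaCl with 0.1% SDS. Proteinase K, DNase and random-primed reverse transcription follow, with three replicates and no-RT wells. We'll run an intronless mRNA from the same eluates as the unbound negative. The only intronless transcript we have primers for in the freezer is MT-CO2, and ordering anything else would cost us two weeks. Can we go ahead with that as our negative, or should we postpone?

The main objection to MT-CO2 is that it is made and translated inside mitochondria, where it should never meet eIF4A3. It therefore cannot show whether the protein prefers spliced mRNA to an equally accessible intronless one. That would matter for a claim about splicing dependence, but the number needed here is TPI1 in the eluate divided by TPI1 in the input. The negative does not enter that calculation and only has to reveal general RNA carryover, for which a transcript out of reach during crosslinking is suitable.

MT-CO2 could meet eIF4A3 after lysis, but that association would be noncovalent and should largely be removed by 1 M NaCl with 0.1% SDS. It could look falsely clean if it never entered the lysate, but RIPA dissolves mitochondrial membranes, and the input will confirm its presence. Its abundance may give an early eluate Cq, which normalizing to its own input accounts for. Its primers will also amplify mitochondrial DNA, but the DNase step and no-RT wells already cover that.

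The later preparation could still be wrongly sized if the recovered TPI1 were mostly background that failed to scale, a fair concern because UV crosslinking is inefficient and true recovery may be small. RNA sticking to beads or tubes, however, should bring MT-CO2 along too, so comparing the two percentages from the same eluate tests this at no extra cost. MT-CO2 is less informative about background peculiar to nuclear or cytoplasmic RNA-protein complexes, but the stringent washes and knockdown-validated antibody make that too modest a risk to delay a rough yield estimate. Recovery of TPI1 well above MT-CO2 would support using the figure, whereas similar percentages would make it only an upper limit on specific yield.

Waiting two weeks for other primers is thus very unlikely to change the sizing decision. Go ahead as planned, with MT-CO2 as the negative.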